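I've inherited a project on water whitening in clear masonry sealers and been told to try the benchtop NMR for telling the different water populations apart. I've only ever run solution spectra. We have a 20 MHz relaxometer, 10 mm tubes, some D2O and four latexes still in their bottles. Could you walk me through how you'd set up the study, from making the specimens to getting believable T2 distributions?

I'd follow T2, water uptake and whiteness together during soaking. Cast 0.3 mm films on PTFE and dry to constant mass above their film formation temperatures. Soak triplicates for 1, 6, 24 and 168 hours, then blot, weigh, photograph and stack strips 10 mm deep in capped tubes.

Equilibrate at probe temperature and run CPMG, starting with 0.2 ms echo spacing, 64 scans and a recycle delay of five T1 (15 seconds is usually adequate). Record to baseline, aiming for signal-to-noise above several hundred.

Invert with regularised non-negative least squares, trusting only peaks that survive replicates and changed smoothing. Shorter T2 generally means polymer-associated water, longer means pockets that can scatter light, and seconds means surface droplets. Run dry and D2O-soaked controls, because mobile polymer can masquerade as bound water.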